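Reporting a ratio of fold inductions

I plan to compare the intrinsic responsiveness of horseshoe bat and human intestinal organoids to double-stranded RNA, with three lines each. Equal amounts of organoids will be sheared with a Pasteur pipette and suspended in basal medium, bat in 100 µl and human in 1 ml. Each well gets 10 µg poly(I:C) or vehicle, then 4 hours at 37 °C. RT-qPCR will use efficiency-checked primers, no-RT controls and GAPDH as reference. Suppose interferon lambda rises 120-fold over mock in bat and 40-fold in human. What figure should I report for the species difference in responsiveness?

Dividing 120 by 40 gives three, so let's see what that division assumes. Comparing fold inductions works best in one cultured cell type, with a shared baseline and equal exposure. Do we have those here?

We might worry that the species take up poly(I:C) differently. A severalfold difference could matter, but we have no evidence of one, and a larger inequality is built into the protocol. Ten micrograms in 100 µl is 100 µg/ml for bat, while ten micrograms in 1 ml is 10 µg/ml for human. Organoids sample only a little of the surrounding fluid, so uptake follows concentration. Unless both responses are saturated, that tenfold gap could easily produce a threefold difference, or even hide a stronger human response.

We also lack a guaranteed common baseline. Resting interferon lambda is often near the detection limit, where a shift of just 1.6 cycles changes fold induction threefold. Efficient primers don't fix that.

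So we should report no figure for intrinsic species responsiveness, only 120-fold at 100 µg/ml in bat and 40-fold at 10 µg/ml in human. Before running it, let's match the volumes and concentrations, ideally testing 1, 10 and 100 µg/ml in both, and show mock and stimulated expression alongside the folds.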